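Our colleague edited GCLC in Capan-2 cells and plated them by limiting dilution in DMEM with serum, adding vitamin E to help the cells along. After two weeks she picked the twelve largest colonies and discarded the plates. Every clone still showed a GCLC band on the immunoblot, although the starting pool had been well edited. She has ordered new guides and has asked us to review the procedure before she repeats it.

The guides may be fine, because this procedure selects against the cells she wants. Vitamin E guards against ferroptosis, whereas pancreatic cancer cells without GCLC die chiefly by apoptosis. Once dilution separated them from wild-type neighbours, they probably died. Picking only large colonies would have worked against any survivors.

She should replate the existing pool with 3 mM reduced glutathione and 100 µM β-mercaptoethanol. That means 0.92 mg of glutathione per mL of medium, freshly dissolved in water, and a 1:550 dilution of 55 mM β-mercaptoethanol. Both must stay in during expansion and routine passage. Glutathione on its own carries cells for several days but rarely to a colony, and its ethyl ester is no dependable way to replenish them. She should also pick small latecomers, then sequence and blot them.

Because findings vary among labs, she should confirm how her nulls die. Over 96 hours, she can measure viability and BODIPY C11 oxidation with no supplement, the pair, 10 µM vitamin E or 20 µM Q-VD-OPh, including a ferroptosis-positive control. The expected pattern is full rescue by the pair, partial rescue by Q-VD-OPh and none by vitamin E.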